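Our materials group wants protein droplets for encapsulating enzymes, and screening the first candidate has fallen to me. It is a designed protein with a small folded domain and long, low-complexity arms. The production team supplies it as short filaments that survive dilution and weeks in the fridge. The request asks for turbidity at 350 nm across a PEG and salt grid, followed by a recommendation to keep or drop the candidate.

If I run the grid as requested, I will be testing filaments. Their arms may be tied up in assembly contacts, and PEG could simply mat them together. I might then discard a protein whose subunits condense well. Turbidity won't warn me, because mats and droplets both scatter light.

So the filaments must come apart first. I need the least urea that brings the light-scattering size down to subunits while circular dichroism still shows the folded domain. The 3 M starting point rests on one unrelated protein, so I must measure my own value, and there may be no usable window.

I will put the protein into urea, add PEG and salt afterward, and hold every well at the chosen level. With the premix making up a fraction f, the other solution needs (final urea − f × premix urea)/(1 − f). I will score wells by microscopy.

I'll also ask the designers for a variant with a broken filament interface. Droplets from that variant without urea would implicate disassembly rather than unfolding, and would suit enzyme cargo better.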